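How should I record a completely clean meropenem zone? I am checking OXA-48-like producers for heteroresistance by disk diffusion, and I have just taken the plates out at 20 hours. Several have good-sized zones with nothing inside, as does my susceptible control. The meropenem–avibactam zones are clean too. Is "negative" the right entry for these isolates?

Write "undetermined" for now, because these producers can have survivors that only become visible on the second day. Measure and photograph the zones, return every plate to 37 °C and look again at 40 hours in total. Same-species colonies mean positive, while a zone that stays empty means screen-negative.

If the control and combination zones remain clear throughout, drug decay alone is unlikely to explain late colonies. Repeat the test if the control zone shows growth. The timing rests on limited evidence, so confirm heteroresistance by population analysis profiling.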